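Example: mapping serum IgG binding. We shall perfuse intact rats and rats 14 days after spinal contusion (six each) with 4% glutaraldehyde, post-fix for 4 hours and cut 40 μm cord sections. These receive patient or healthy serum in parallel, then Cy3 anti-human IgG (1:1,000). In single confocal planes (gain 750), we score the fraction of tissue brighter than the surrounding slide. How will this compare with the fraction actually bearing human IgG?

Let's follow the signal from the fixative to the final pixel count. We begin with 4% glutaraldehyde, which crosslinks tissue amines and creates conjugated products that fluoresce broadly, including in the Cy3 channel. After perfusion and four more hours of fixation, the whole cord will glow before it meets any serum. Confocal sectioning cannot remove this, because the fluorescence arises within the focal plane.

Next we add the antibodies. Unless quenched, leftover aldehydes can capture serum IgG and the secondary regardless of specificity, while crosslinking can hide real epitopes. The 14-day lesions add autofluorescent macrophages and leaked rat IgG, which an unadsorbed secondary may recognise. These could make injured cord brighter, but they will barely change our area score if the fixative has already pushed everything over threshold.

Finally, we compare tissue with the surrounding slide, which has almost no fluorescence. For that to measure IgG, tissue without IgG would have to be about as dark as glass, and ours will be far brighter. Changing the gain scales both signals without separating Cy3 from autofluorescence. Healthy serum run in parallel cannot rescue the score, because those sections will hit the same ceiling.

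So we should expect close to 100% of tissue to score positive in intact and injured rats, with either serum or with none. That will overstate the fraction bearing human IgG, greatly if binding is sparse, and would match only by coincidence if IgG coated everything. We should switch to 4% paraformaldehyde, block the sections, use a secondary adsorbed against rat IgG, and set thresholds from matched intact and injured sections given secondary but no serum. Unstained sections will show the remaining autofluorescence. If glutaraldehyde is essential, sodium borohydride can reduce both fluorescence and free aldehydes, but we still need those tissue-based thresholds before comparing patient with healthy serum.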